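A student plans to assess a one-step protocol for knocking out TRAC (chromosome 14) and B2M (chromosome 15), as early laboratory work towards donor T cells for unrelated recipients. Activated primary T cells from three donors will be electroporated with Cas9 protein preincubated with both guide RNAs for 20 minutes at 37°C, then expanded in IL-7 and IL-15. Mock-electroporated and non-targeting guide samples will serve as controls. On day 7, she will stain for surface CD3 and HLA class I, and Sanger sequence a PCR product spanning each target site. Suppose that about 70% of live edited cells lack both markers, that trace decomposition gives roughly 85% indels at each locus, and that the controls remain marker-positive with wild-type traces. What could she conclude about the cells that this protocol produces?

Her two readouts agree well: 85% disruption at each locus would give roughly 70% double-negative cells, although the exact figure depends on reading frame and how edits are distributed among alleles.

My concern is what those assays cannot see. Both chromosomes are cut at the same time, so end joining can connect TRAC to B2M. A translocated allele separates the primer sites and drops out of the PCR, while the cell still stains as a successful knockout. Large deletions and chromosome loss can hide in the same way, so the 85% describes only alleles that amplify.

With cutting this efficient, I would expect translocations in roughly one to a few percent of cells, and balanced ones can persist beyond day 7. That barely alters the knockout estimate, but it means around a million or more rearranged cells per hundred million, which matters for a donor product.

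She can conclude that the protocol efficiently removes both surface markers, but not that the cells carry only the intended edits. The population probably includes chromosome 14;15 translocations. She should quantify the junctions by droplet digital PCR, with single-guide controls, and use karyotyping or FISH to assess chromosome loss. If levels are unacceptable, staggered editing or base editing should reduce them.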